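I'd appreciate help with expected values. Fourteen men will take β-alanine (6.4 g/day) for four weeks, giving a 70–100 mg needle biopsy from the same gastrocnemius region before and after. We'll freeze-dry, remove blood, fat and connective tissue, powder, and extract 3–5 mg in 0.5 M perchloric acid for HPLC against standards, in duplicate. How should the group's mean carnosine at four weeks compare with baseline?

Your men will each swallow about 180 g of β-alanine. Most will be oxidised or otherwise used, and some excreted, but a few percent will end up as muscle carnosine. Because β-alanine supply limits synthesis and muscle carnosine turns over slowly, that fraction accumulates throughout the four weeks.

The needle then takes a small piece of a mixed muscle. Fast fibres hold up to about twice as much carnosine as slow ones, so a ten-point difference in fibre proportion between biopsies would shift the value by roughly 7%. However, your biopsy contains hundreds of fibres or more, powdering mixes them before subsampling, and returning to the same region gives the error no preferred direction. Even 15% scatter in paired measurements becomes about 4% in the mean of fourteen men, far below the expected rise.

Could carnosine be lost on the way to the column? Plasma carnosinase can hydrolyse it, but it has little access to the contents of fibres in a promptly frozen sample. Freeze-drying leaves carnosine in place, and removing blood, fat and connective tissue discards weight containing very little of it. Cold perchloric acid precipitates proteins and stops enzymes while leaving this small dipeptide intact and dissolved. A little stays in the liquid trapped in the pellet, or in the perchlorate precipitate if you neutralise, but that fraction should be similar at both visits. HPLC then separates it from free histidine and β-alanine.

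You should see a clear increase in the group mean, roughly 40–60% above baseline. As a rough guide, a starting value near 25 mmol/kg dry muscle would rise to about 35–40. Individual responses will vary considerably, but the mean change should reflect real carnosine loading.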